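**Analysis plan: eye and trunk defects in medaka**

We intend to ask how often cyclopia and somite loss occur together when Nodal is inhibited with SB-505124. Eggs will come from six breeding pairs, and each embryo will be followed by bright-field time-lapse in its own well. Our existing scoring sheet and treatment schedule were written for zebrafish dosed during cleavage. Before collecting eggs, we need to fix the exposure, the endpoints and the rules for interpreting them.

**Exposure.** Treatment will begin at the blastula stage, stage 11. This is our most consequential departure from the zebrafish schedule, because earlier Nodal inhibitor treatment can make medaka embryos disintegrate, leaving neither eyes nor somites to score. Support for this is modest and restricted to the Cab strain, and the cause has not been identified. We regard it as a risk for our fish that justifies a short delay.

**Procedure.** Eggs will be separated with forceps and held in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. At stage 11, siblings will be assigned at random to 7.5 µM SB-505124 or matched solvent. Images will be acquired every 5 minutes from hour 8 to hour 45 after fertilization.

**Endpoints.** Scoring will take place at late segmentation, when it becomes reliable. We anticipate somite loss and severe central nervous system defects, with cyclopia in many embryos. For each clutch and group, we will report survival and then the proportions of survivors with cyclopia, somite loss, both or neither. Disintegrated embryos will be tallied separately and will not count as Nodal phenotypes.

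**Interpretation.** The proportions will describe inhibition from blastula onward under a workable, though not necessarily optimal, regimen. An unaffected structure will not be declared independent of Nodal, because any earlier signaling is untouched and inhibition may be incomplete.

**Conditions for an earlier start.** If the question comes to depend on pre-blastula signaling, we will first cross two treatments, 7.5 µM drug and matched solvent, with two starts, the 4-cell stage and stage 11, among siblings. Survival and defects will be read at 45 hours. Control deaths will prompt correction of solvent or handling. Survival of both drug groups with the expected defects will permit either start. If losses occur only with early drug, we will test lower doses or keep stage 11.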